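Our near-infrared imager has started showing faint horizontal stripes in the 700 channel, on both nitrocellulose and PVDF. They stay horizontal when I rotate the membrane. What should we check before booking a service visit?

Stripes that ignore the membrane's orientation come from the imaging, so first clean the glass and image the empty bed. Use lint-free wipes with ultrapure water, then isopropanol if the manual allows, and clean any mat or tray too. Residue is the likeliest thing you can fix yourself, especially if anyone images Coomassie gels, which fluoresce strongly at 700 nm.

Acquire both channels at your usual settings and turn up the display contrast. If the stripes have gone, try a clean, wet piece of membrane, since some artefacts only show against background fluorescence. Bands that recur in the same place suggest residue, scratches or dirty optics. Bands that move between scans suggest an unstable 700 laser, detector noise or electrical interference.

For moving bands, restart the instrument, let it warm up, and try another outlet with nearby shakers and centrifuges off. If it is a scanning model, also change the resolution, as stripes whose spacing follows the scan lines point to the instrument. Compare an old raw image at the same contrast too, because autoscaling on weak blots can reveal banding that was always there.

If new stripes survive all that, book the visit and send support the raw blank scans, which may let them bring the right part. Meanwhile, put anything you need to quantify in the 800 channel.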